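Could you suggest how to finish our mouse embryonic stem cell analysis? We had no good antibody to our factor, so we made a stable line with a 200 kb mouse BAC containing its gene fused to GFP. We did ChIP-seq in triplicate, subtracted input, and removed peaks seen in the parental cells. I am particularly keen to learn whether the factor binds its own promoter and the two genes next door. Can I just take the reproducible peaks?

Check your BAC's coordinates first, because those three genes may all lie within it. Wherever the construct integrated, its reads pile onto the original locus. If coverage rises c-fold, subtraction leaves c × (ChIP − input), which probably explains why such intervals can fill with doubtful peaks. Your parental cells have no extra copies to reveal this, and every replicate will repeat it.

Move every peak between the clone's ends to a separate file, including the one you hope to see at the factor's promoter. If you lack coordinates, look for a raised plateau in tagged versus parental input. Evidence on how often this happens is limited, so compare peak density there with the genome average and the adjacent 200 kb windows.

Next, build a motif from the peaks you kept. Rescue a removed peak only if something independent backs it, such as a strong match beside a clear summit. Scan random windows of the same size within the BAC to confirm that such matches are unusual. Then annotate genes and report what you removed and rescued. Without that support, binding at your three genes remains an open question.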